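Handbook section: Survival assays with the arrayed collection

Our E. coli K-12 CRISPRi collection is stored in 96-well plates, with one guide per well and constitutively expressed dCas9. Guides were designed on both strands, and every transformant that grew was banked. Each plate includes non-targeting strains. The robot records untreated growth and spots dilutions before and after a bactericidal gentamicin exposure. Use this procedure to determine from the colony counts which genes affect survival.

1. Sort wells by the strand their guide pairs with. Coding-strand guides repress strongly and template-strand guides weakly, so a combined average blurs different alleles.
2. List essential genes whose coding-strand clones are missing or barely grow. Constitutive repression removes these strains during construction, just as it does in pools.
3. Keep the template-strand clones for those genes and label them partial knockdowns. Skipping them as duds would leave much of the ribosome untested.
4. Calculate log2(CFU after/CFU before) per well, subtract the non-targeting mean, and average by gene within each strand class. Template-strand wells cannot serve as controls because some have phenotypes.
5. Graph template-strand scores by function. Ribosomal genes respond to small dosage changes and are predicted to survive better as a group, which the neutral majority could obscure.
6. Inspect untreated growth. A slight defect supports knockdown, while a clone with no phenotype leaves its gene undecided.
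7. Retest candidates with inducible repression at about 50–90% of control fitness, preferably using operon-terminal genes. The protective pattern has direct support in only one species, so establish its magnitude here.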